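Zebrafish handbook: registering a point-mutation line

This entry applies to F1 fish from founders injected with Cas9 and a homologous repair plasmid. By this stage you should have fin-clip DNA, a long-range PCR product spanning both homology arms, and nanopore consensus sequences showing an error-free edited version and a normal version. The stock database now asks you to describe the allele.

The normal consensus comes from a fish with an untargeted chromosome, so it would appear whatever happened on the targeted one. A tandem duplication reaching beyond your primers could retain a normal copy there and yield the same two sequences. How often this happens is uncertain, so test each line.

1. Record only "mutation present, local structure correct", because the amplicon cannot reveal neighbouring copies.
2. Assay the edited exon in genomic DNA by digital PCR, detecting both versions, alongside an unlinked reference. Long-range PCR can distort proportions, so its read counts are no substitute.
3. Calculate 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement gives two copies, whereas one retained normal copy gives three.
4. If a deletion of the region is available, cross to it, since it contributes no normal sequence. Any normal sequence in knock-in/deletion offspring exposes an extra copy.
5. Register a replacement once step 3 or 4 supports it. If either is abnormal, sequence the genome, because depth and junction reads show what was duplicated.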